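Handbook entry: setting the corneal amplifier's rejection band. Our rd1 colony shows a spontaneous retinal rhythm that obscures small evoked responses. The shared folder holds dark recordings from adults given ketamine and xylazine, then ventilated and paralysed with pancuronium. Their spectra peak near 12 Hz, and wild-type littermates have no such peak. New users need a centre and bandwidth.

1. Read the drug record, because urethane would slow this rhythm to about 7-8 Hz and narrow it. These mice received ketamine/xylazine, so that concern does not apply.
2. Use the existing recordings, since paralysis and ventilation do not cause that shift.
3. Fit each log spectrum as a background plus Gaussian peaks, so the slope does not bias the estimate. The half-maximum width is 2.355 standard deviations.
4. Centre the filter on the median frequency, and widen the median width to cover the spread of centres, because animals differ.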